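A boronate column, which captures proteins carrying attached sugar, is customarily loaded in 250 mM ammonium acetate. With an acidic protein, that much salt can make sugar-free molecules stick too, possibly by screening charge repulsion, so the sugar-bearing fraction reads high.

Sorbitol, used to set the osmolarity around isolated lymphatic vessels, itself slows their contractions, possibly because it is metabolised. In both cases, an abundant ingredient chosen to maintain conditions changes the quantity being measured.

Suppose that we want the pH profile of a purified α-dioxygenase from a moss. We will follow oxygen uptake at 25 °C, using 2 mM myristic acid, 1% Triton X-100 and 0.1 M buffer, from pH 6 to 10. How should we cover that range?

Here the abundant ingredient is the buffer, fifty times as concentrated as the substrate. Like the salt and the sorbitol, it needs only a weak interaction to matter, and oxygen uptake would register the effect. A universal mixture would carry any inhibitor into every assay, with a potency that may change with pH, so a tolerant enzyme could appear feeble and narrowly tuned.

Analogy cannot identify the offending buffers. Some cyanobacterial α-dioxygenases are known to lose much of their activity in phosphate or PIPES, and a plant homologue is reportedly sensitive to PIPES, HEPES and MOPS. For the moss enzyme this remains a suspicion, so leave these out initially. Use separate 0.1 M buffers: acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10, all titrated at 25 °C. Compare Tris with glycine at pH 9, plot each buffer separately, and confirm any narrow optimum in a second buffer.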